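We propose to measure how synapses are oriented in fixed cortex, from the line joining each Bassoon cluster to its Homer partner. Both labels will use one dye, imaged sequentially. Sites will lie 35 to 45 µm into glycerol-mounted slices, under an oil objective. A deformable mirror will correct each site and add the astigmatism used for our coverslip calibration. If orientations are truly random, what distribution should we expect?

Chromatic offset is the obvious objection, but using one dye for both labels removes it. My concern is that one coordinate comes from a shape code, set up at the surface and then used far beneath it. Optical errors build up along the path, and those too fine for the correction can mute such a code. A muted response is then read as a small displacement.

Here the code is the elongation of each spot. Higher-order spherical aberration survives the mirror and reduces that elongation, despite the glycerol. Axial separations will shrink relative to lateral ones, so randomly oriented pairs will seem to favour the image plane. You could report an alignment that the cortex doesn't have.

The proposal should specify astigmatism that rises with depth. Recalibrating alone leaves z imprecise, because its error is roughly the uncertainty in width difference divided by the slope of the calibration curve. To restore that slope, simulate spots at 35 to 45 µm with the uncorrected orders retained, fit them with your own software, and select the amplitudes that match the coverslip curve. Apply these after correction at each site, and verify z against stage steps scaled for focal shift before measuring any angles.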